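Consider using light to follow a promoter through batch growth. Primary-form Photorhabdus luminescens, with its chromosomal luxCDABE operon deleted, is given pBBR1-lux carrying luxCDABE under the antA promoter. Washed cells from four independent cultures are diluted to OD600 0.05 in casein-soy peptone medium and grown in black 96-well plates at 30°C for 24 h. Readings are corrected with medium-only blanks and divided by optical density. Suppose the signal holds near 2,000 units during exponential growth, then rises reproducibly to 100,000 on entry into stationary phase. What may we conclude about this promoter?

With the chromosomal lux operon deleted, all the light comes from the plasmid. A medium-only blank does not remove light produced by read-through from vector sequences, so some of the signal could be independent of the antA promoter. How much could that matter? The same construct gives only 2,000 units during exponential growth, which caps the background in that phase. Even if all of this were leak, it would amount to 2% of the later signal. To explain the rise, the leak would itself have to increase about fiftyfold per unit of biomass, far more than the few-fold drift one might expect from plasmid copy number. A promoterless vector would help define the baseline, but is very unlikely to alter the pattern.

We may conclude that the antA promoter is regulated with growth phase under these conditions. Its activity is low during exponential growth and rises strongly on entry into stationary phase, increasing reporter output about fiftyfold. That timing suits its role in making anthraquinone pigments, which are secondary metabolites.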